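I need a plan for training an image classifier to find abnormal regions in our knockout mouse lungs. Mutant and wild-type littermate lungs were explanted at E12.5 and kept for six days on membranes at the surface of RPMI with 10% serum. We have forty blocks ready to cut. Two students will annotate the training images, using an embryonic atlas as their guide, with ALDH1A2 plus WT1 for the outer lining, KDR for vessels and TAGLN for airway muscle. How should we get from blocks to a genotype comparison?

The training labels matter most, and the atlas will give you some wrong ones. Wild-type lungs cultured this way can lose the in vivo patterns of WT1, ALDH1A2 and KDR. Your students would mark ordinary tissue as lacking lining or vessels, and the classifier would learn their mistake. Pairing the two lining markers does not help, because both can fail together.

1. Cut a pilot set from wild-type explants of several litters. Stain your proposed panel, adding EMCN for endothelium and POSTN if matrix interests you. Support for these marker choices is thin and descriptive, so let the pilot settle them.

2. Include identically processed sections of uncultured E14.5 lung. Correct patterns there, alongside poor ones in explants, point to culture. Poor patterns in both call for work on the protocol.

3. Admit a channel to training only if it reproducibly marks the right structure in day-six wild types. Expect to keep TAGLN and to replace KDR with EMCN, which can reveal vessels that KDR misses.

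4. Create no mesothelial class or coverage output unless the pilot validates those markers. This applies to the air-facing edge too. Find the tissue boundary from the nuclear counterstain, and list mesothelium as not assessable.

5. Build the annotation guide from wild-type explant images. Tell the students that gaps or stray signal in WT1 or ALDH1A2 do not establish an abnormality, and hide genotypes from them.

6. Split training and test images by lung. Run the trained classifier on coded, held-out wild types. If it routinely flags them, correct the labels or remove the offending channel and retrain.

7. Freeze the model, calculate the abnormal fraction of tissue area for each lung not used in training, and compare genotypes while accounting for litter.

If you suspect that the gene acts chiefly in mesothelium, examine freshly fixed mutant lungs for that question.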